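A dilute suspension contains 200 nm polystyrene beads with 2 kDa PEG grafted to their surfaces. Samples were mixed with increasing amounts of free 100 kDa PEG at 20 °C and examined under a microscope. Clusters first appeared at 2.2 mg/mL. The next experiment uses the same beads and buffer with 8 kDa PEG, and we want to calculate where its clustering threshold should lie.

Excluding coils of radius δ and number density n between hard spheres of radius R gives an attraction near 2πRnδ² kT. Since n ∝ c/M, onset mass concentration scales as M/δ², rising only 1.5-fold here. However, this assumes hard surfaces and dilute polymer. Grafted layers are soft and may admit small coils, so replace that ratio with the empirical 40–50. This gives about 90–110 mg/mL, beyond the dilute regime. The factor is underived and lightly tested, so check 0–150 mg/mL using a 300 mg/mL stock, watching for rapid settling.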